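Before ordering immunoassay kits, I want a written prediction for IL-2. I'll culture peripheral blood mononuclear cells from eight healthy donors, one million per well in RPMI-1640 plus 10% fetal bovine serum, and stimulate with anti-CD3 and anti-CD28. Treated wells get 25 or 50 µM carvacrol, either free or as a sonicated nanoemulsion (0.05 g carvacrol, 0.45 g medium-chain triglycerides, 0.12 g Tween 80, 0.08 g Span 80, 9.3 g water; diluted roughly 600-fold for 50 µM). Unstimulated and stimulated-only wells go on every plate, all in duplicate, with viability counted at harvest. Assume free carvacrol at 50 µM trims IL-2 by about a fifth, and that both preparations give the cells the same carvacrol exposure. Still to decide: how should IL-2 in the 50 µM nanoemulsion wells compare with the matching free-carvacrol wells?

Your immunoassay will respond to the IL-2 left in the supernatant, meaning what was secreted minus what the cells consumed. With carvacrol exposure equal, any difference between the preparations has to come from the carrier acting on the cells or on the assay.

The main possibility is that the oil and surfactants suppress IL-2 themselves. A 600-fold dilution leaves roughly 75 µg/mL triglyceride, 20 µg/mL Tween 80 (0.002%) and 13 µg/mL Span 80. Membrane damage from these mild surfactants generally takes considerably higher concentrations, and here much of the surfactant will be associated with oil droplets or the several mg/mL of serum protein. The triglyceride is a modest lipid load, and any medium-chain fatty acids released gradually from it should stay below the roughly millimolar levels at which clear effects would be expected. To double the apparent inhibition, the carrier would need to remove a quarter of the remaining IL-2. A small effect is possible, but one that large is unlikely, and your viability counts would reveal overt toxicity.

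The carrier could also conceivably hide IL-2 or add optical signal. However, a sandwich assay washes droplets away before reading, and its wash buffer typically contains about 25 times more Tween than your cultures will. If carvacrol did nothing at all, I would therefore expect the nanoemulsion wells to read close to the stimulated-only wells.

My prediction is that IL-2 in the 50 µM nanoemulsion wells will be about the same as in the free-carvacrol wells, with both near 80% of stimulated-only values and a within-donor ratio close to one. A carvacrol-free emulsion at the same dilution would be worth including if you later want to credit any difference to the formulation, but I would expect it to show little effect.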